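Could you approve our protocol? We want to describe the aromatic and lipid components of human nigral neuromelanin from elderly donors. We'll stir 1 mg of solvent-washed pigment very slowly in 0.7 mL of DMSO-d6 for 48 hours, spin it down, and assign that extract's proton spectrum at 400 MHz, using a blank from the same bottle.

You are taking things that purify together to be parts of one structure. Weakly attached material often survives purification, and a spectrum includes it with the rest. Loose carotenoid on isolated photosynthetic complexes, for example, gets read as their own pigment. Your pellet can carry such passengers too, unseen by the blank, and with only about 5% of the pigment dissolving, they will exaggerate its aromatic and protein signals.

So don't assign from the first extract. In particular, the 7.2 ppm peak washes out and shouldn't be called melanin. Keep your gentle stirring, but extract the same pellet two or three more times, recording each with WATERGATE and about 8,000 scans. Add a diffusion spectrum, and distrust whatever disappears or outruns the dolichol lipid signal at 5.1 ppm.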